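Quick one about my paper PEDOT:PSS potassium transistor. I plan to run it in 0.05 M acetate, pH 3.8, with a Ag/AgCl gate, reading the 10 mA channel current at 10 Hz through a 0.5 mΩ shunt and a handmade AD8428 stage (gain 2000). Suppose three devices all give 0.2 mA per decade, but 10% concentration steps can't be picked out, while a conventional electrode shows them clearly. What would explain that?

Let's follow one step through the circuit. A 10% concentration change is 0.041 decade, so at 0.2 mA per decade we get about 8 µA. Across 0.5 mΩ, that is only 4 nV, sitting on a 5 µV baseline. The conventional electrode, at roughly 59 mV per decade, gives about 2.4 mV for the same step.

Could the amplifier hide 4 nV? The AD8428 is very quiet, but its input noise from 0.1 to 10 Hz is still roughly 40 to 50 nV peak to peak, about ten times our step. The gain of 2000 multiplies both equally. Averaging helps only until drift takes over, and a handmade board has junctions generating microvolts per degree, so a few millikelvin can imitate the signal. A whole decade gives 100 nV, which explains why we can still measure a calibration slope.

We should also consider the transistor itself, since paper channels and their gates can drift. To hide the step, the current would have to wander by about 0.08% during the measurement. That is possible, but the readout noise already corresponds to roughly 80 to 100 µA peak to peak, or nearly 1%. The device would have to be quite unstable to compete, and we would lose the step even with a perfect one.

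So the likeliest explanation is amplifier noise and thermal drift, made dominant by a shunt that is far too small. Let's change it to 0.1 Ω. That drops just 1 mV, gives a 2 V output baseline on suitable supply rails, and raises the step to about 0.8 µV at the input, or 1.7 mV at the output. To confirm, we can replace the transistor with a stable resistor carrying 10 mA. The scatter should persist with the old shunt and, expressed as current, fall roughly 200-fold with the new one.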